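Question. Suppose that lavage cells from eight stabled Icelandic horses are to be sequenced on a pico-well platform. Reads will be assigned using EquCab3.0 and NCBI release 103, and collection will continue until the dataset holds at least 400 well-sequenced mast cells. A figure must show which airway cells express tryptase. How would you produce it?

Model answer. Dropout is the obvious concern, but it would hardly erase an abundant transcript from 400 well-sequenced cells.

The weaker link is getting from a known protein to a row in the matrix. In an imperfectly annotated genome, that row may bear an unrelated gene's symbol, so that one gene looks silent while another looks unexpectedly active. This appears to be the case for horse tryptase, whose counts in this reference probably sit under RET. A search for TPSAB1 or TPSB2 would then suggest, wrongly, that there is nothing to plot.

First locate the mast cells with MS4A2, FCER1A and GATA2, and look for RET among their top markers by fold change. Extract that entry's protein from the reference and align it with human tryptases, looking for high homology, an intact catalytic triad and a length near 275 residues. If it passes, run `FeaturePlot(obj, features = "RET")`, check that the signal coincides with MS4A2 and FCER1A, and title the panel "tryptase (annotated as RET)".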